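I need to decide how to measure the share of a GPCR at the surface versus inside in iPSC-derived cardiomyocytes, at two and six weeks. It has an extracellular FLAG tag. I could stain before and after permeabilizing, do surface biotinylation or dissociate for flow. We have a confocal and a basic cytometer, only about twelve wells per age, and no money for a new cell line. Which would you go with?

I'd stain before and after permeabilizing and use the confocal. It needs few cells and avoids dissociation, which can clip the tag and recovers older cardiomyocytes poorly.

- Label live cells with anti-FLAG M2 (about 5 µg/ml, 45 minutes at 4°C) to limit internalization. Wash cold and fix in 4% PFA for 10 minutes.
- Add a saturating Alexa 488 secondary, wash and briefly refix.
- Permeabilize with 0.1% Triton for 10 minutes, block, then add rabbit anti-FLAG and an Alexa 647 secondary for the internal pool. Include a cardiomyocyte marker if you can.
- Sum background-subtracted z-stacks for about 30 cells per well, using identical settings at both ages.

The two-colour ratio is only a relative measure. For an approximate percentage, compare intact and permeabilized sister wells, both fixed first and stained with the same antibodies.

At each age, I'd use three wells for two-colour staining, six for those pairs and three for controls: untagged cells (or no primary), an agonist to drive internalization, and second-round staining without Triton to check that surface sites are saturated. Spread the measurement wells across differentiations if possible.

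Biotinylation is better for a bulk percentage if the receptor blots well and you can pool wells. Flow only wins if your six-week cells dissociate cleanly. Older cells are more autofluorescent, so set your exposure on those if you have any available.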